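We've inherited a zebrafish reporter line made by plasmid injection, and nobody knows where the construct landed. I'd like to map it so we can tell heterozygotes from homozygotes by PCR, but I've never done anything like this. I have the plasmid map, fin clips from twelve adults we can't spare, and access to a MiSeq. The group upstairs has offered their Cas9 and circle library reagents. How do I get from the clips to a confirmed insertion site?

I'd use linker-mediated PCR, which is simpler than circle libraries and needs far less DNA. First check your map for Tol2 arms. Without them, expect a concatemer that obscures the junctions, and send one clip's DNA for 30× whole-genome sequencing instead.

With Tol2:

- Extract each clip separately, keeping half for genotyping.
- Digest 100 to 200 ng with a four-base cutter that spares your primer-to-junction stretch, ligate linkers, and run nested PCR outward from each arm.
- Collect about 50,000 MiSeq read pairs per fish and align to genome plus plasmid, watching for multiple insertions.
- If that fails, try circles, cutting near each transposon end. Enzymatic fragmentation can yield more circles than sonication, so pooled clips may suffice. Pilot with about 4 µg.

Either way, confirm both junctions by Sanger sequencing, then genotype with two flanking primers and one transgene primer, alongside a wild-type control. Homozygotes lack the wild-type band. If DNA runs short, outcross and pool fluorescent embryos.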